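When unlike candidates are tested under one condition, the result partly measures how well that condition suits each of them.

Yeast extracts, for example, need an energy source to make protein. Creatine phosphate beats fructose-1,6-bisphosphate in desalted extract, yet can lose in crude extract, probably because desalting removes small molecules needed to use its rival.

Likewise, a shortened cell receptor can support cell fusion when a peptide replaces its missing end. On a schedule suited to the intact receptor it looks feeble, probably because it engages slowly. A long preincubation with peptide reveals much more capacity. In both cases, the routine procedure favours one contestant.

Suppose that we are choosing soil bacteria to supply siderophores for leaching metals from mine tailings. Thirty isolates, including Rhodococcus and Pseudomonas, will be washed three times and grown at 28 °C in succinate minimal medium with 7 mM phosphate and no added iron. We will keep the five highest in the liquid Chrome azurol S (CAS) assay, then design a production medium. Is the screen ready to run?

Several genera are sharing one recipe, so those it suits least will be underrated. Succinate corresponds to the desalted extract or the borrowed schedule, and could cost us our best supplier. One Rhodococcus makes abundant siderophore on glucose but, on preliminary evidence, almost none on succinate. Switching everything would only move the problem, since Pseudomonas resinovorans can be negative on glucose and strong on succinate. Low phosphate, which protects the assay, can also cut yield almost threefold.

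Revise the screen so that no strain is judged on one carbon source.

1. Grow each isolate separately on 20 mM glucose and on succinate, plus 5 mM benzoate where feasible.
2. Compare 70 and 7 mM phosphate on several strains, keeping full strength if it yields more.
3. Dilute full-phosphate supernatants and the medium blank fivefold in water, with standards in equally diluted medium.
4. Sample on days 3, 5 and 9, and rank by each strain's best dilution-corrected titer.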